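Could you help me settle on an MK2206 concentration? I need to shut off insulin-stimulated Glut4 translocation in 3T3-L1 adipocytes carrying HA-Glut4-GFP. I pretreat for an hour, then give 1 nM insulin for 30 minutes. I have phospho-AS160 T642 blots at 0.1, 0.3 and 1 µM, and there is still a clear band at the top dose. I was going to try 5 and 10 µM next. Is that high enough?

Raising the dose until that band vanishes usually overdoses, because translocation can stop completely while substantial T642 phosphorylation remains. Your 1 µM may already suffice.

Measure surface HA/GFP in unpermeabilized cells at each dose, with and without insulin. Take the lowest dose that reduces insulin's increment to within a preset tolerance, say 10% of the vehicle increment. Then confirm that MK2206-resistant Akt2-W80A restores translocation at that dose, which ties the block to Akt. Findings differ between labs, so check the mismatch by blotting and imaging your cells in parallel.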